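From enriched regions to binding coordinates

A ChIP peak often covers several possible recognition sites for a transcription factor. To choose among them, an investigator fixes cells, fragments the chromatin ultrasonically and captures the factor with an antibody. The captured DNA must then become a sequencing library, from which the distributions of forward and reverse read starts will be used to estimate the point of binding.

The tempting first choice is Tn5 tagmentation on the beads, which appears to trim fragments toward the factor. However, it can enrich longer fragments and mixes forward and reverse starts across the site, locating it less precisely than ligation does. Preserve the sonication breakpoints instead. Make fragments short, purify the eluted, decrosslinked DNA, end-repair, A-tail and attach adapters with T4 DNA ligase. After sequencing, take the midpoint of the two strands' modes. Because the evidence covers few factors, verify that forward starts fall left of isolated motifs and reverse starts fall right.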